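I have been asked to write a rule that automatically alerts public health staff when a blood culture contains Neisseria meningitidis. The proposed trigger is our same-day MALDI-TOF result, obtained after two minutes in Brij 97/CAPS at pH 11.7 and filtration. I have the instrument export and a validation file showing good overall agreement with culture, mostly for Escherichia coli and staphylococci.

Trigger urgent review on Gram-negative diplococci too, and confirm from colonies grown from untreated broth. I cannot rely on the direct result, because this buffer reportedly lyses meningococci, which are then often lost on filtering. Even thick-walled Cutibacterium acnes can disappear, so neither wall type nor overall agreement establishes tolerance.

Reports from elsewhere conflict, so I will check locally. Under appropriate containment, we will seed blood-containing bottles with each alert species, alongside an E. coli control, and compare direct and colony identifications. An unidentified result must never cancel the review.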